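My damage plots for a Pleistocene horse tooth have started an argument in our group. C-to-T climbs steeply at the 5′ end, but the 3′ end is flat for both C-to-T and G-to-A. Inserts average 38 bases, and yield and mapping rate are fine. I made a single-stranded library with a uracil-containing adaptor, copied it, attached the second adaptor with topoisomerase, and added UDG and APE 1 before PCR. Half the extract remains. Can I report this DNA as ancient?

Suspect the preparation before you doubt the tooth. Flat G-to-A is normal for single-stranded libraries, but C-to-T should rise at both ends. Your dimer digestion also attacks deaminated bases in the original strand, at a stage when the copy still lacks its second adaptor. That can leave exactly this pattern with otherwise normal metrics. Why the 5′ signal survives is unknown, and the evidence is slim, so test the explanation on your remaining extract.

1. Swap the adaptor's uracil for a dSpacer, a stable abasic analogue that suppresses dimers. Keep the oligo short, 5′-phosphorylated and HPLC-purified.
2. Try a dilution series of expendable DNA first, because suppression is weaker than digestion at very low input. Add a blank to check that it works without APE 1.
3. Repeat the ligation, Taq copying, second adaptor attachment and purification, with no UDG or APE 1 afterwards.
4. Start the PCR with five minutes at 72°C for fill-in, using a uracil-tolerant polymerase.
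5. Sequence shallowly and replot each end.

If both ends now show rising C-to-T, report that library as your evidence of ancient damage.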